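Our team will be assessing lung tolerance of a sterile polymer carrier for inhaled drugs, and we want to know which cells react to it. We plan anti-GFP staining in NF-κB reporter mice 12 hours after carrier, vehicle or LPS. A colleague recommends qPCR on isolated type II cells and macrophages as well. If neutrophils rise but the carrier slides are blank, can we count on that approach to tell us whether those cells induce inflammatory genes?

Yes. It measures each population's own transcripts, so it works without any GFP signal. Whether your carrier will produce that mismatch is unknown, but sterile particles can inflame the lung while reporter staining stays blank and LPS stains well. Unstained tissue would therefore be poor grounds for declaring tolerance.

Pick the harvest from a time course of lavage neutrophils and lung Cxcl1 and Cxcl5, and sample macrophages early too. Recover macrophages from lavage with a two-hour attachment and two rinses. Release type II cells with dispase, deplete leukocytes on anti-CD45 and anti-CD16/32 dishes, let fibroblasts attach, and confirm that the remaining cells stain for pro-surfactant protein C.

Quantify Cxcl1, Cxcl5, Tnf and Il1b in each preparation. Normalise by subtracting the average Actb and Hprt Ct, then subtract the matching vehicle value to get ΔΔCt. The fold change is 2^(−ΔΔCt). Support negative results with a positive control, such as 0.1 µg of instilled LPS for macrophages.

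Report any population with induced genes as reacting to the carrier, whatever its slides look like.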